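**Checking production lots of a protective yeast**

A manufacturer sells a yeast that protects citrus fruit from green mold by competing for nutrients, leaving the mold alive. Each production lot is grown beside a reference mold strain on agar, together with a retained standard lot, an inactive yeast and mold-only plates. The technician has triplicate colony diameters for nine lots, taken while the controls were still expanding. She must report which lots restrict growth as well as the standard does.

Calculate percent inhibition for each lot and compare it directly with the standard. Use 100 × (C − T)/C, taking C as the mean diameter of the mold alone and T as its diameter beside the yeast. First confirm that the standard clearly outperforms the inactive yeast, since almost any neighbor takes up some space and nutrients. Then pass the lots that fall within the established acceptance range, and repeat any whose replicates straddle the limit.

Colony size is an incomplete guide when unfamiliar antagonists are being screened. Some of those may destroy mycelium that has already grown, while others merely delay it, and the two can produce colonies of similar width. In that setting, the pathogen must be subcultured afterward, and candidates judged on its recovery as well as its size, across at least two strains.

These nine lots all contain one characterized yeast that acts by competition and does not kill. Restriction of growth is the very property being certified, and diameter measures it. A recovery test would not change the decision, so the technician can report from the measurements in hand.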